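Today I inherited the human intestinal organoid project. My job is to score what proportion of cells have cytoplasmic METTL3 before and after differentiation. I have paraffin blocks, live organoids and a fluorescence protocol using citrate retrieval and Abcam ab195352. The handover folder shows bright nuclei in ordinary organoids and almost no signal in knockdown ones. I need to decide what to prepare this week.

My score depends on seeing cytoplasmic METTL3, which is exactly what ab195352 tends to miss in staining, although it finds it on blots. Those knockdown pictures establish specificity only. I cannot assume citrate retrieval rescues detection, so I risk counting false negatives.

I'll order Proteintech 15073-1-AP and titrate it on normal and knockdown sections. One laboratory's evidence may not carry over to paraffin, so I'll compare the staining with clean organoid fractions and, if feasible, identically embedded cells expressing tagged METTL3. Scoring waits until a known cytoplasmic pool shows up.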